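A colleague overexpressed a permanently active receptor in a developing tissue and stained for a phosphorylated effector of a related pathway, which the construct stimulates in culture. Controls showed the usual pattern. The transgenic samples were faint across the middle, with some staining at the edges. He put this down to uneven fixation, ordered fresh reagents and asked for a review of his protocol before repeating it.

He should overlay the driver's expression domain on the existing images first. If the faint area matches it and staining outside is normal, the protocol probably worked and the transgene suppressed the signal.

His reasoning allowed only an increase or no change. Yet a receptor in excess can take up a partner that the related pathway requires. The image then shows a reduced native contribution plus the construct's direct contribution, which may be small when a preferred substrate occupies it. An increase in quiet cultured cells says almost nothing about the native contribution, so each needs its own prediction.

The repeat should identify the shared partner and compare five groups: control, construct, extra partner, construct with extra partner, and knockdown of the related pathway's receptor. The knockdown shows what genuine loss looks like. Recovery or overshoot in the combination, with little effect from partner alone, would support sequestration, although enhanced construct activity remains an alternative.

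He should report any suppression as an effect of overexpression unless mutants lacking the receptor show that it normally restrains the pathway.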